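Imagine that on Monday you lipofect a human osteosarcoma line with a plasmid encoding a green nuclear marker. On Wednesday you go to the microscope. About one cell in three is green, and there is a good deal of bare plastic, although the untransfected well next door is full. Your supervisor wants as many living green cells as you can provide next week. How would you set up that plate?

Most of you would keep the serum, omit the antibiotics and hope for the best. Unfortunately, neither choice directly blocks apoptosis, and lipofection can switch it on. Caspases become active, cells detach, and you end up examining whichever ones remain. In a sensitive line, that may be fewer than half.

So get there before the caspases do. Twenty minutes ahead of your complexes, bring the medium to 100 micromolar Q-VD-OPh, a pan-caspase inhibitor. That is one microliter of fifty millimolar stock in half a milliliter. Then keep it there for the full two days, even if you feed the cells. You can win twice, because more cells live and a greater proportion express the plasmid. We don't yet know exactly why expression rises.

Will your line respond? Few have been examined, so compare triplicates against the same amount of DMSO, and count what is floating as well as what is attached. You may find that ten or thirty micromolar is enough. And if apoptosis is your subject, leave this method alone.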